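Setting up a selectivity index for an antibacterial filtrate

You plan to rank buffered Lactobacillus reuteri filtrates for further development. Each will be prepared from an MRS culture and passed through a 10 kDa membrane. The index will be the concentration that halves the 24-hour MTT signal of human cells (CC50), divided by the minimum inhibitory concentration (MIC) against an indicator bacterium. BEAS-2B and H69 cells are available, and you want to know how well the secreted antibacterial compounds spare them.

The usual approach fits CC50 against untreated wells, but here that mostly measures the toxicity of MRS, which passes through the membrane. Broth alone halves the signal at around 3% v/v in BEAS-2B and 30% in H69, so the index can shift about tenfold with the choice of line. H69 may owe its tolerance to stronger enzymatic and antioxidant defences.

1. Establish the broth limit for each line before anything else. Dilute uninoculated, pH-matched MRS twofold from 40% to below 0.1%, using your assay medium and exposure time. Include untreated wells and cell-free blanks.

2. Subtract the blanks and find the highest concentration retaining about 90% of the untreated signal. Repeat this if you extend to 48 hours, because tolerance falls with time.

3. Run filtrate beside identically processed broth. For BEAS-2B, twofold steps from 4% to 0.0625% are a reasonable first attempt, although they are not certain to yield a usable curve.

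4. Divide the filtrate signal by the matched broth signal only at or below the limit. Above it, the control cells are injured too, and arithmetic cannot undo that. Compare lines only where both tolerate the broth.

5. Measure the MIC in the same v/v units, with its own broth control. If the normalised MTT signal falls to half within the tolerated range, calculate CC50/MIC. Otherwise, report that the index for the secreted compounds exceeds the highest tolerated dose tested divided by the MIC. A bound below one does not establish selectivity.

6. Do not substitute the retentate. Diluting the material held by a 10 kDa filter in RPMI-1640 reduces toxicity without abolishing it, and suits work on vesicles or large molecules. However, the antibacterial activity leaves with the small molecules.

Rank only those filtrates whose CC50 lies within the broth limit, and list the rest as lower bounds with the cell line named.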